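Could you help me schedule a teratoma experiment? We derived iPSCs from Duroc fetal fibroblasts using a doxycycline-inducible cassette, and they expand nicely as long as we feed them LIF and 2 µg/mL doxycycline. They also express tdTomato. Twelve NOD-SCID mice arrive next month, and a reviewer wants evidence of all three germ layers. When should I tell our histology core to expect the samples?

Most people would induce briefly and then allow a drug-free month, which risks a false negative. Even a well-established tumor may still rely on the cassette and lose half its diameter in a week without it. Tell the core about eight weeks, with tumor size fixing the date.

1. Maintain doxycycline until you collect the cells, and inject 1.5 million under the skin without matrix.
2. Start six mice on 2 mg/mL doxycycline water immediately, expecting tumors in perhaps half. Keep six untreated throughout.
3. Most importantly, keep inducing until a tumor is close to 10 mm, around week seven, observing your humane endpoints.
4. Remove the drug, measure daily and excise seven days later. Bring that forward if the diameter halves or hits 5 mm, and don't hold out for regrowth.
5. Order histology and βIII-tubulin, smooth muscle actin and SOX17 stains, scoring only tdTomato-positive cells.

This timetable has little validation across lines, so trust your measurements. Describe a positive result as three-lineage differentiation following transgene-supported growth, because complete reprogramming remains unproven.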